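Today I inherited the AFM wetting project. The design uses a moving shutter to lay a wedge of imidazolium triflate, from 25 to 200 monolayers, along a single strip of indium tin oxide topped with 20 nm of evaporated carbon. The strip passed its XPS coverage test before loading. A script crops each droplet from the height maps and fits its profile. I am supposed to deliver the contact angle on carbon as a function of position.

Before cropping anything, I must inspect the ground between droplets. The liquid can peel back thin carbon, so the earlier XPS cannot tell me what they stand on now. I will search the full maps for steps near 20 nm and check by high-magnification SEM for exposed oxide grains. A short-chain triflate may open the coating by around 100 monolayers, though that guide is rough and my images must decide. Only the intact stretch below the first damage, away from coating edges, will count as carbon. Elsewhere I will report apparent angles on an altered surface.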